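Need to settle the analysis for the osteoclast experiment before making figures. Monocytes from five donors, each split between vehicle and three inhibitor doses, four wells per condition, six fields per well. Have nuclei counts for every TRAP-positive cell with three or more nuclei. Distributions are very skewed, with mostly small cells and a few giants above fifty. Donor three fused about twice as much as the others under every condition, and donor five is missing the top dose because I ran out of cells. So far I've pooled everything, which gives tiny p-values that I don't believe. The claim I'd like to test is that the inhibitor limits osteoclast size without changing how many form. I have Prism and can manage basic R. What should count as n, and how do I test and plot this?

Your n is five donors, or four at the top dose. Pooling treats cells from one person as independent, hence the tiny p-values.

Calculate two outcomes per well: osteoclast number per area, and mean log nuclei per osteoclast, which tames the giants. Average the wells to get one value per donor and condition, then log the counts too.

In Prism, analyse each outcome as repeated measures using the mixed-effects option, with Dunnett's comparisons against vehicle. This keeps donor five, and matching on a log scale absorbs donor three's twofold difference. The R equivalent is lmer(y ~ dose + (1|donor)), with dose as a factor, followed by emmeans.

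A nonsignificant count difference won't show that number is unchanged. Decide what change would matter, say 20%, and claim equivalence only if the 90% confidence interval for the ratio to vehicle fits within those limits. With five donors it may not, in which case report the estimate and interval. Remember that blocking fusion can also raise counts, as one giant becomes several small cells, so check total nuclei within osteoclasts too.

Plot size and number against dose on log axes, with one connected line per donor, alongside ratios to vehicle with 95% intervals. Add the percentage of cells with 3 to 5, 6 to 10, 11 to 50 and over 50 nuclei to show the giants.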